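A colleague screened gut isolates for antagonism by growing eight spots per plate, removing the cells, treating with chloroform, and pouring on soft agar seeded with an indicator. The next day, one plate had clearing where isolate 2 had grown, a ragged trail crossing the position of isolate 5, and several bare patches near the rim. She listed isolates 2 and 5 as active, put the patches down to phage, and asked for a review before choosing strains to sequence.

Isolate 5 should be listed as unresolved, because one producer could explain everything on this plate. A peptide that penetrates agar poorly can remain on the surface, where molten top agar can apparently sweep it into streaks and distant patches. The clearing at the rim may therefore be real antimicrobial activity, while isolate 5 may simply have been in the way. Position alone cannot identify the source.

She should first inspect the whole plate and record footprint clearing, connected streaks, and detached patches separately. Tracing streaks backward suggests candidates, but no patch should be credited to the nearest spot.

The decisive step is to retest candidates one per plate, alongside a producer-free control. If the source is unclear, that means all eight isolates. She should mark each footprint before removing cells, pour consistently without needless swirling, and note the pouring point and direction. Inhibition must recur, but it need not keep its shape, be round, or reach a minimum width. Wider spacing is no substitute, since no safe distance is known.

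Transport by the overlay is an interpretation of limited observations, so she should check it by pouring replicates from different sides. Streaks that follow the flow support displacement, whereas similar gaps without a producer suggest faulty overlays. If sequencing later reveals a candidate gene, she should test, where possible, whether deletion reduces inhibition and complementation restores it.

Irregular clearing should be scored qualitatively, since its reach can exaggerate potency. If she obtains an active peptide, she can titrate it in broth or spot about 5 µl of serial dilutions onto an overlay that has already set. A solvent control is needed because even mild acid can inhibit growth.

Finally, she should keep any candidate that inhibits its own lawn, as some peptide producers do, and avoid calling the inhibitor a peptide from shape alone.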